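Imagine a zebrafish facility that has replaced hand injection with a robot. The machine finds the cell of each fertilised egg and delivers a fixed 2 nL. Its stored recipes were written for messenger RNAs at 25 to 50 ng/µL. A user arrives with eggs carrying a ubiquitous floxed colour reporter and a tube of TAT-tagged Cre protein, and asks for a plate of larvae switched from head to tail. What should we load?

Start from the mass each embryo needs, which is about one nanogram of this protein, whoever holds the needle. Divide one nanogram by two nanolitres and you get 0.5 µg/µL. Make that up on ice on the day, using ultrapure water, and run the eggs while they are still single cells.

Now look at the stored recipes. They deliver 50 to 100 picograms, ten to twenty times too little. The robot would inject perfectly and you would see no switching. Why? Most likely because a message is read again and again, whereas a dose of protein is all the embryo will ever get.

Notice also that the risks are lopsided. Halve the nanogram and you mostly get mosaics. At ten times the dose you lose about half the embryos, though we do not know where that harm begins. When unsure, lean towards two nanograms.

Load two carriers for every larva requested. At four days, look for uniform new colour with the old colour absent, and compare health with mock-injected and uninjected siblings to check the dose on your machine.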